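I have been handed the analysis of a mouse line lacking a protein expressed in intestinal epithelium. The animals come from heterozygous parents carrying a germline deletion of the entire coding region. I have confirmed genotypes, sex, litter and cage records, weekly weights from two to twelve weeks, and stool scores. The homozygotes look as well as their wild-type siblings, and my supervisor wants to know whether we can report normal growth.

A healthy gut knockout makes me ask whether normal epithelium remains. That matters when deletion depends on Cre acting in every crypt. With floxed Lsd1, the constitutive Robine Villin-Cre leaves something like 10-40% untouched and the mice seem fine, while thorough deletion by JAX 021504 brings poor gain and diarrhea. The spared tissue probably compensates. Results vary between labs, so in such a project I would check by counting protein-positive crypts before breeding a cohort.

These homozygotes, however, inherited a deleted copy from each parent. Every intestinal stem cell has lacked the gene from the start, and there is no recombination step to escape. I have no driver to select or patches to count, and the ordinary littermate comparison is right.

First, I will match each animal's records to its genotype and check that homozygotes make up about a quarter of the offspring. I will also look for deaths or removals, so that I am not describing only survivors.

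Second, I will plot individual weights against age, separately for males and females, and resolve apparent entry errors against the original sheets. The plots should reveal any temporary lag around weaning.

Third, I will fit a mixed model with genotype, age, sex and a genotype-by-age interaction, allowing growth to curve and to differ by sex. Random effects for mouse and litter will handle repeated measurements and relatedness, and I will check whether cage matters.

Fourth, I will compare how many animals of each genotype developed loose stool, counting each mouse once.

Finally, I will report the differences with confidence intervals. If those exclude a meaningful deficit, I will tell my supervisor that losing this gene has no appreciable effect on growth through twelve weeks under our diet and housing. If they are wide, I will state how large a deficit remains possible.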